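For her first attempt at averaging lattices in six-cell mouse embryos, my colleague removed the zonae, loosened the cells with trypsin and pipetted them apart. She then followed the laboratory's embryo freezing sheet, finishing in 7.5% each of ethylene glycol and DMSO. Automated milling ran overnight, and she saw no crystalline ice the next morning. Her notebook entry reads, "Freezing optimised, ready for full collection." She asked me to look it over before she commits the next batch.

Separating the cells was sensible, but "optimised" is premature. She has shown that the dose is sufficient without asking whether it is necessary. The sheet was written for intact embryos, and her much smaller cells need only about a third as much. The remainder makes protein harder to distinguish from solvent and degrades particle alignment, with no warning from the ice.

I recommend changing the steps after dissociation. The cells should spend 3 minutes in KSOM containing 1.75% of each cryoprotectant and another 3 in 2.33% of each. She should scatter them on glow-discharged gold grids in 2–3 µL, blot for about 6 seconds at 25°C and 95% humidity, and plunge, ideally within ten minutes of beginning dissociation.

She should also finish some grids at 1.75% and 3.5%. The lower dose will probably show crystals, which would tell her she has found the boundary. The lowest consistently vitreous condition then becomes her protocol.

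How much the dose alone improves resolution remains uncertain. Her existing grids can serve as a control, with thickness, defocus and particle count matched.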